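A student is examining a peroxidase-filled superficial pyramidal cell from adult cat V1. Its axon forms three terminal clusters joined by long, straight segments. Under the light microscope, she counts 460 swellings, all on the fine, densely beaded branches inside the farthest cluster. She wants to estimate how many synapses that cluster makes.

Question 1. When does equating swellings with synapses mislead on such an axon?

Answer. It misleads on the straight segments between clusters, where only about half the swellings are synaptic and the others contain mitochondria but no vesicles.

Question 2. Does that affect her count?

Answer. It does not. Everything she counted lies inside a cluster, where almost every bouton makes a synapse.

Question 3. What should she report?

Answer. She should use the usual one synapse per swelling and report approximately 460 synapses for that cluster.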